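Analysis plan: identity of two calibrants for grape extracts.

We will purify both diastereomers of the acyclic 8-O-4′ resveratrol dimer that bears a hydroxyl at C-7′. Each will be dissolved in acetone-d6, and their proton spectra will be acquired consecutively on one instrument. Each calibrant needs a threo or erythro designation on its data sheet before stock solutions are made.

The designations will follow the ordinary coupling rule. That rule becomes unreliable for these dimers in DMSO-d6, where either isomer gives about 6–7 Hz and a paired comparison of carbon shifts is needed. Our samples, however, are the resveratrol-derived alcohols in acetone-d6, where threo gives about 7 Hz and erythro about 6 Hz.

We will measure J(7′,8′) at the H-8′ doublet, since the hydroxyl can add a splitting to H-7′. The calibrant with the larger value will be designated threo, and its partner erythro.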